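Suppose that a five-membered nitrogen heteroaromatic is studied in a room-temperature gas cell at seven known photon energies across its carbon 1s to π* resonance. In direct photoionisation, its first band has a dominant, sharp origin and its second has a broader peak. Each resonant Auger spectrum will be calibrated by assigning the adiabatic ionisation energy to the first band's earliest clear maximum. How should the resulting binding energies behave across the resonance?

Notice that a landmark chosen under one kind of excitation is being sought under another. A state's energy does not depend on how it is reached, but its share of the signal does. When nuclei move in an intermediate state, intensity passes to other vibrational levels, and a once dominant line can vanish among its neighbours.

Here the intermediate is the carbon core-excited state, and the earliest clear maximum may belong to a vibrationally excited ion. Labelling it as the origin puts kinetic energies too high and binding energies too low, probably by one to a few tenths of an eV. Because the error varies with photon energy, fixed states would seem to wander.

The better reference is the band whose envelope changes least, even if it is broader. Calibrate a direct spectrum on its origin, then overlay each isolated one-hole band on its direct counterpart at matched resolution, at all seven energies. Choose the steadiest band with a recognisable peak, which may well be the second. Give that peak its direct binding energy, BE_ref, measure its position KE_ref in each spectrum, and add (hν − BE_ref) − KE_ref to the kinetic energy axis.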